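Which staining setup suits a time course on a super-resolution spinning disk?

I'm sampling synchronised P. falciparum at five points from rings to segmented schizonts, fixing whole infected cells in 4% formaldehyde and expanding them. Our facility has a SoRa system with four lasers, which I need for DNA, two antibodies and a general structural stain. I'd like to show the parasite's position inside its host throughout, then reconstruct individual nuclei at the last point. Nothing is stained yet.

Top answer: Your most important choice is the liquid you dilute the structural stain in, because that sets the pattern before the gel reaches any microscope. DyLight 488 NHS ester in PBS alone picks out concentrated protein, such as rhoptries. Supply it in PBS plus 3% BSA and you get contours of the red cell, parasite and nucleus. Leaving out BSA to spare the reactive dye therefore costs you the very features you want, and pre-blocking doesn't restore them.

Use the same recipe at every time point, or a buffer difference could look like development. Incubate with 10 µg/mL ester, DAPI and secondaries in the BSA buffer for 2.5 hours, then wash and expand again. Set your z-step to 0.2–0.3 µm.

For the final sample, make a DAPI-minus-NHS stack to open up the seams between nuclei, auto-threshold it and check for fused, divided or eaten-away objects. Subtraction at earlier stages needs separate checking.

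Experience with this stain is still narrow, so run both buffers on offcuts of one gel and verify that your optics resolve the nuclear contours.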